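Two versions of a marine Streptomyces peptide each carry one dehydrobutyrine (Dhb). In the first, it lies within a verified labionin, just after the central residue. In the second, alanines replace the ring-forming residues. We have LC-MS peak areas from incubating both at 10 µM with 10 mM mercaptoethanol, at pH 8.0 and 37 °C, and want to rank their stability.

Thiol is in thousandfold excess, so unreacted peptide decays as exp(−kt). Assuming similar ionization, f = adduct/(adduct + unreacted) = 1 − exp(−kt). Therefore, calculate k = −ln(1 − f)/t for each peptide.

Crowding by labionin's quaternary carbon suggests a smaller k for the ring. However, cyclization probably distorts Dhb toward the tetrahedral product, and k can rise more than tenfold. Taking k ≈ 0.3 per hour gives roughly three-quarters conversion in five hours without any dehydroalanine, while linear Dhb should barely react.

Support beyond one scaffold is lacking, so rank by your measured constants.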